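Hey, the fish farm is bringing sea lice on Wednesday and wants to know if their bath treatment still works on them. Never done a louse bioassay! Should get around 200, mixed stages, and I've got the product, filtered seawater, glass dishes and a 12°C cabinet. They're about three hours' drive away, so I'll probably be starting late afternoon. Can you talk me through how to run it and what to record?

Run a dose-response test on arrival, using the farm's exposure time, and score it 24 hours later. Ask now for the active ingredient, dose and duration, and have the lice brought in cool, aerated farm seawater.

1. Chill your seawater to 12°C overnight, check that its salinity matches the farm's, and label the dishes.
2. Pick vigorous preadult IIs and adult males, spreading stages and sexes evenly. Keep adult females separate because their sensitivity differs. Expect perhaps 120 usable lice.
3. Set up duplicate dishes of ten for a seawater control and five concentrations, such as 0.1, 0.3, 1, 3 and 10 times the label dose. For peroxide, use twofold steps from one eighth to twice the dose. If numbers are short, drop a concentration.
4. Wearing gloves, make fresh dilutions based on active ingredient. Typical treatments are 2 µg/L deltamethrin for 30 minutes, 100 µg/L azamethiphos for 30 to 60 minutes, or 1,500 mg/L peroxide for 20 minutes.
5. Expose the lice at 12°C, staggering dishes by five minutes. A tea strainer makes transfers quick, but keep a separate one for controls.
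6. Rinse and move them to about 250 mL of clean seawater, covered, at 12°C.
7. On Thursday, score them blind as live (swimming and attaching normally), moribund (moving but unable to swim or attach properly) or dead. For peroxide, also score straight after exposure, as lice often recover.

Record counts by dish, stage and sex, plus collection and exposure times, temperature, salinity, product batch and recent farm treatments. Combine moribund and dead to estimate the EC50, and repeat if over 20% of controls are affected.

Many survivors at label dose suggest reduced sensitivity, but compare with a susceptible baseline and the farm's counts before and after treatment. Allow three hours on Wednesday. If the lice arrive very late, hold them aerated at 12°C and start first thing Thursday.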